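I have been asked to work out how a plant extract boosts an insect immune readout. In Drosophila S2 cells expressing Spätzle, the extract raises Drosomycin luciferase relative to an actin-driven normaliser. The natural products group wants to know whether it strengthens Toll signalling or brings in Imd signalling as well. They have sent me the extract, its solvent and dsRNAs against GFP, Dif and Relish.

If Relish dsRNA erased the boost, I would be tempted to answer "Imd". But Spätzle needs both Relish and Dorsal to induce this reporter in S2 cells, even though upstream Imd components are dispensable. A pure Toll enhancer could therefore lose its effect too. Dif knockdown would compound my mistake, since it largely spares induction.

I need to separate the pathways at their adaptors, so I will make MyD88 and Imd dsRNAs. Each goes in together with reporter, normaliser and Spätzle construct, in extract and solvent wells, for reading about 48 hours later. Within each treatment, percent activity is 100 × R(knockdown) / R(induced GFP), where R is reporter divided by normaliser. GFP wells without Spätzle give the baseline.

A boost that needs MyD88 and survives Imd knockdown points to Toll. One that shrinks without Imd suggests an Imd contribution. I must also show that my Imd dsRNA suppresses an Attacin A reporter after four hours with heat-killed E. coli.

Labs differ on the Relish requirement, so I will first compare Relish, Dorsal and Dif knockdowns with both adaptor knockdowns in our cells, without extract.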